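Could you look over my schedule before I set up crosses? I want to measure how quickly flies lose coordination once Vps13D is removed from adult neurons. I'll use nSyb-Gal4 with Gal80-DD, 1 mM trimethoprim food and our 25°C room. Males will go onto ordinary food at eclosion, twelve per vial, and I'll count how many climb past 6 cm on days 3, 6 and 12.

Put the crosses at 18°C, still on 1 mM trimethoprim, and leave them there until eclosion. In your 25°C room, Gal4 stays partly active throughout development, so the males would be poor climbers from the outset and day 3 would look like rapid degeneration.

Add a day-1 climb, and examine larval motoneuron mitochondria, both against control RNAi. The imaging catches slight leak that the climb misses. Describe any pre-induction abnormality as developmental. Then shift fresh males to ordinary food at 25°C and time their decline from that shift.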